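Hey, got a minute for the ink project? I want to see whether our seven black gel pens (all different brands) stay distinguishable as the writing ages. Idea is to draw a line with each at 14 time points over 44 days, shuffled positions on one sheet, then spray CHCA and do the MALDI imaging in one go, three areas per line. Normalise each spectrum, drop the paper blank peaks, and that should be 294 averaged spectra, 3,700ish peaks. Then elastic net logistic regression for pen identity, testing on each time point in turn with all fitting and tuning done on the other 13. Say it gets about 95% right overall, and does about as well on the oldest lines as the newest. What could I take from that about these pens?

MALDI responds to whatever the matrix spray extracts and ionises from each line, mainly dyes, surfactants and polymer additives. These vary between formulations, and many are involatile enough to persist for weeks, so a lasting pen signature is chemically reasonable. The question is whether anything else could produce the same accuracy.

Paper, matrix coverage and instrument drift all affect the spectra, and dropping blank peaks does not remove all their influence. To mimic pen identity, however, they would have to track the same pen across 14 lines. Shuffled positions on one sheet, measured in one session, leave little opportunity for that. Differences in how much ink each pen lays down could contribute, but normalisation reduces them, and any remainder is still a property of that pen's writing.

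With about 3,700 peaks and 294 spectra, overfitting also deserves consideration, especially as three areas from one line are near copies. Holding out a whole time point keeps those areas together, and all fitting and tuning exclude them. If the pens were indistinguishable, accuracy would be near one in seven, or 14%. If ageing erased their differences, accuracy would drop on the oldest lines. Neither matches the supposed result.

The supported conclusion is that these seven pens remain distinguishable by MALDI over 44 days on this paper under these storage conditions, with no evident loss of accuracy, even for a line whose age was left out of training. The roughly 15 errors are worth locating in the confusion matrix, since they could cluster in one similar pair. The inks may still change with age while retaining their identifying differences. With one pen per brand, the finding applies to these particular pens, and extending it to whole brands, other papers or older writing would take further samples.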